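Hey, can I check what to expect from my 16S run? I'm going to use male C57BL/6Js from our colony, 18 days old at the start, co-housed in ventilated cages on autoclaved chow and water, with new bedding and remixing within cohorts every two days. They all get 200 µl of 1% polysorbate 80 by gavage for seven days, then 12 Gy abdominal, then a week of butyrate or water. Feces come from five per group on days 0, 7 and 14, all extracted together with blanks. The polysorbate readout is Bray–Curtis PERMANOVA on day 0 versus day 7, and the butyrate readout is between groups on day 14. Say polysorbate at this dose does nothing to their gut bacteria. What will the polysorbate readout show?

Your PERMANOVA responds to any consistent change in community composition between the two dates, whatever causes it. In adult mice on a settled diet, a week's drift might be small. Your mice, however, go from 18 to 25 days old, straight through weaning. As milk gives way to chow and maternal antibodies disappear, milk-associated organisms such as lactobacilli typically lose ground while fibre-fermenting anaerobes expand. That is one of the largest natural shifts in a mouse's microbiota, and it runs in the same direction in every animal.

Remixing and bedding changes won't prevent it. By making the mice more alike at each date, they may even sharpen the separation. Extracting together with blanks addresses batch effects and contamination, but age remains completely confounded with polysorbate exposure.

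So you should expect day 0 and day 7 to separate clearly, probably with a significant PERMANOVA, even if polysorbate does nothing. Add age-matched littermates gavaged with water, housed separately from treated mice in several cages, and compare the groups on day 7 or test the treatment-by-time interaction. Starting with adults would also reduce the background change. Your day 14 butyrate comparison is already between mice of the same age, so it avoids this problem.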